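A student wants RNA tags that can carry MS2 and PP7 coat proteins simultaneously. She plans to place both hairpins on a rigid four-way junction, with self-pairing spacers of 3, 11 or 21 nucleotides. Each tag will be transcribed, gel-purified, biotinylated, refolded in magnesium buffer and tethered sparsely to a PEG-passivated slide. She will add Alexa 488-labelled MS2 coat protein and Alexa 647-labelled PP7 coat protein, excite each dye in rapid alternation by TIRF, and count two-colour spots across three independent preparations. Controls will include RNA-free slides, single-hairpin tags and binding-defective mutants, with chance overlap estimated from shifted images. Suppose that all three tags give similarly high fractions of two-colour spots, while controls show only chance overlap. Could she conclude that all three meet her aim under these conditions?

For a two-colour spot to mean what she hopes, both proteins must be on one RNA at the same moment, so I will consider how else such a spot could arise. Gel purification should remove most truncated transcripts, and RNA lacking biotin will wash away. Misfolded tags would bind one protein or neither. Those binding neither are invisible, so her fraction describes binding-competent tags, but that is enough to ask whether a design can carry both.

Refolding gives me more pause, because self-pairing sequences can also pair between molecules, and a dimer could carry one protein on each RNA. However, local folding within a strand is usually much faster than finding a partner. Dimers would also have to dominate all three designs across independent preparations, despite very different spacer lengths, to explain similarly high fractions. A minority is possible, but would not overturn the result. Unrelated neighbours sharing a spot are covered by sparse tethering and the shifted images.

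The proteins could stick to the slide, to each other or to the wrong hairpin. Those routes should produce excess overlap on the RNA-free, single-hairpin or mutant slides, and none does. Could the proteins instead take turns on one tag? These coat proteins bind tightly and generally stay far longer than a rapid excitation cycle, so swapping is an unlikely source of abundant two-colour spots.

As for the light, energy transfer could dim Alexa 488 on the most compact tag, but that would hide double occupancy rather than create it. Alternating excitation checks each dye directly, and the single-hairpin controls would reveal bleed-through. Bleaching and incomplete labelling likewise lower the count. Nor is the similarity between spacers suspicious, since a rigid junction may already hold the hairpins far enough apart.

I am fairly confident that the risk of a false positive is small. She can go ahead as planned and conclude that all three tags carry both proteins simultaneously under these conditions.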